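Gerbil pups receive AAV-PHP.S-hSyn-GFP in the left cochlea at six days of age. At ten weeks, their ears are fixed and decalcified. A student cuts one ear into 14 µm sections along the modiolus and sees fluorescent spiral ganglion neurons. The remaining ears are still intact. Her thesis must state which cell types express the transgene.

**How do these images arise?** The blade crosses the spiralling hair cell row, so each turn shows many neurons but very few inner hair cells.

**Can the promoter vouch for the unseen cells?** No. Despite hSyn, neonatal AAV-PHP.S injection can label most inner hair cells. The evidence covers only one titre, so she must measure her own.

**What should she do?** She should cut roughly 220 µm sections perpendicular to the modiolus, exposing hair cell rows alongside their neurons. After staining for GFP, calretinin (hair cells) and parvalbumin (neurons), she should count each population's GFP-positive fraction in confocal stacks.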